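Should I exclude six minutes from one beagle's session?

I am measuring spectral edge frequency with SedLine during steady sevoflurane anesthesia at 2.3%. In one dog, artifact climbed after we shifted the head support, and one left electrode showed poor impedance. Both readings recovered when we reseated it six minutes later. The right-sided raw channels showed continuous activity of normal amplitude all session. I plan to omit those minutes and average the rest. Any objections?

No, omitting them is appropriate. The time to hesitate is when a dog is deep enough for its EEG to go largely flat. SedLine sometimes calls that artifact, and deleting it understates suppression. The behavior is inconsistent and not well studied. It can be prominent under sevoflurane yet modest under isoflurane or propofol, with no known explanation, so a low artifact reading cannot rule suppression out. Depth has to be judged from the waveform, suppression ratio and muscle activity.

In your dog, the right-sided channels showed continuous, normal-amplitude activity throughout. Anesthetic suppression would have affected both sides, so it was not behind these flags. The onset after moving the support, the poor impedance and the recovery on reseating all fit an ordinary contact fault.

Remove the interval from the disturbance until the signal settled, and average spectral edge frequency over the remaining epochs. Record the six minutes as lost to electrode contact, and use the same rule for any other dog with a loose lead.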